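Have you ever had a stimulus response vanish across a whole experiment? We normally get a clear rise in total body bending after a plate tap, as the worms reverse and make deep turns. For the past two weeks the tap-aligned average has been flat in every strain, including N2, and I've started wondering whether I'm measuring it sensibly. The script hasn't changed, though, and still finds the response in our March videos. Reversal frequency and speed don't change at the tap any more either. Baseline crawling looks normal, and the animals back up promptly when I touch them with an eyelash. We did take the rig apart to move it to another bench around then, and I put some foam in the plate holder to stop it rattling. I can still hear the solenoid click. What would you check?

I'd check the foam first, because it is probably absorbing the tap or letting the plate move with it. The click only tells you that the solenoid fires. Your measurement looks fine: the script still works on the March videos, and speed and reversals have lost the response too. The eyelash test shows that the worms can still sense touch and reverse.

I'd go through these in order:

1. Remove the foam, seat the plate firmly and test N2. Compare a few plates with and without it, using a fresh plate each time to avoid habituation. If the response returns, stop the rattle with a rigid clamp or set screw.

2. Check where the plunger lands. Reassembly may have left it hitting its own end stop, barely reaching the dish or striking the holder. A slow-motion phone video should show this. Restore the original gap and height, and tighten the mount.

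3. If contact is good but feeble, check the power supply, connections and pulse duration against the old settings. An underpowered solenoid can still click.

4. If worms visibly respond but the average stays flat, check that the logged tap time matches the impact in the video, in case the move changed the triggering.

For a quick independent test, knock the side of the dish with a screwdriver handle while recording. Reversals after your knock but not after the solenoid point to tap delivery. You can also compare frames around the tap in March and recent videos, looking for a jolt that has disappeared or changed.

If even a firm manual tap fails, try fresh plates and unstimulated young adults on the old bench. Vibration at the new location could be habituating them, and any isolation padding belongs under the whole rig.

Once it works, attach a piezo disc to the holder to record each tap's timing and relative strength. Flag the past two weeks as a suspected stimulus failure, though the baseline data should still be useful.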